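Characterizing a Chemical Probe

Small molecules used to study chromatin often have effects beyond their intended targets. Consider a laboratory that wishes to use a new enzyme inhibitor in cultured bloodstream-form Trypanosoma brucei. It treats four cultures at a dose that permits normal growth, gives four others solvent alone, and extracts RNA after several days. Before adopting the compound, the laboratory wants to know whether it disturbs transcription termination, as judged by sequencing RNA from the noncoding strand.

Prepare both a poly(A)-selected and an rRNA-depleted library from every extract. A compound of uncertain action may imitate either of two genetic defects, and each library is nearly blind to one of them. Loss of base J yields antisense peaks near termination sites in selected RNA. Loss of histone variant H4v yields a rise approaching twofold across entire units in depleted RNA.

Depletion alone seems sufficient because it retains RNA with and without tails. However, it also recovers some 10 to 100 times more baseline antisense, and this probably conceals the peaks. If a proportion f of local antisense increases k-fold, the measured ratio is 1 + f(k − 1). Thus a fourfold increase in 3% of the material registers as 1.09. Additional reads improve the precision of that ratio without increasing it.

Both libraries must be stranded. Use oligo(dT) selection for one and random priming after depletion for the other, with at least three replicates per condition. Tabulate each strand along complete chromosomes in 5 kb windows at 1 kb intervals, enlarging sparse windows. Identify antisense from the orientation of each unit, bearing in mind that readthrough between head-to-tail units is sense.

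Express counts per million mapped reads, then divide treated by solvent values within each preparation. Total antisense and unit interiors are unsuitable references because they rise along with a broad defect. Display the ratios beside unit boundaries and assess terminal peaks separately from unit-wide elevation.

Check that treatment leaves sense coverage stable. Since the quoted magnitudes have limited support, measure the background directly by comparing solvent-control antisense between preparations. Where available, J-null RNA verifies the selected workflow and H4v-knockout RNA verifies the depleted one.

Attach the RNA fraction to each conclusion, and never clear a compound on one negative preparation. Both measure accumulated RNA, so distinguishing readthrough from altered processing or stability requires a nascent RNA assay.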